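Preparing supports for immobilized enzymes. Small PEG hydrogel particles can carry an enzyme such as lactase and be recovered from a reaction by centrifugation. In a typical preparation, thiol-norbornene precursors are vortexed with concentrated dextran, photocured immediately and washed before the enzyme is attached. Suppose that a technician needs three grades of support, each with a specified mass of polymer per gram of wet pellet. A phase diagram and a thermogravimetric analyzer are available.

The customary calculation assigns each droplet the composition at the PEG-rich end of its tie-line, but this assumes an equilibrium that the mixture has had no time to reach. Vigorous agitation apparently blends the phases in part, and rapid curing preserves that state. Pellet polymer content consequently varies roughly linearly with overall PEG concentration, P, even among recipes that share an endpoint.

1. Select values of P covering at least a twofold range, such as 2.2, 3.6 and 5.2 wt%. This is the most important choice, because the response is less than proportional.

2. Add enough dextran to lie well inside the two-phase region, with the dextran-rich phase in excess.

3. Compute the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (ρt/ρb). Pt and Pb are the PEG concentrations of the PEG-rich and dextran-rich phases, whose densities, ρt and ρb, are about 1.0 and 1.1 g/mL.

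4. Cure after the same brief interval every time. Standing for over half an hour can raise polymer content substantially, and an hour may leave little to collect.

5. Wash, swell and pack the enzyme-free supports identically. Divide the mass lost at about 350–425 °C by the wet mass. This includes water between particles, so it understates their internal concentration.

6. Fit a straight line against P, with an intercept, and interpolate for each grade.

7. Prepare two batches with equal P on different tie-lines. They should agree. If they follow their endpoints, the process may be nearer equilibrium.

8. If firmness matters, vary dextran at fixed P and regress modulus on P and VR. Expect it to rise with P and fall with VR. Test predictions on omitted recipes, and confirm noisy single-particle readings by rheology of annealed scaffolds.

This guidance rests on few formulations, and the blending is inferred. Recalibrate beyond about 2.2–5.3% PEG and 22–39% dextran, and do not assume it covers slow gelation, microfluidics or pre-equilibrated phases.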